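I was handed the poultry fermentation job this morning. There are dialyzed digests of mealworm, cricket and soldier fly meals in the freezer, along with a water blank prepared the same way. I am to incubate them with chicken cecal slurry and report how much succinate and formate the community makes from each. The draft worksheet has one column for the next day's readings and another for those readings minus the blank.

That last column assumes equal starts, which I haven't established. These digests could still hold acids after dialysis, and the blank wouldn't reveal them. I might report formate as produced when it had actually dropped. There is little evidence to tell me how much insect meals retain, so I need to look.

I'll sample every bottle right after adding slurry, spin promptly and freeze the supernatants. For each acid, I'll calculate final minus initial within each bottle, then take away the blank's change. Each meal gets its own measured baseline.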